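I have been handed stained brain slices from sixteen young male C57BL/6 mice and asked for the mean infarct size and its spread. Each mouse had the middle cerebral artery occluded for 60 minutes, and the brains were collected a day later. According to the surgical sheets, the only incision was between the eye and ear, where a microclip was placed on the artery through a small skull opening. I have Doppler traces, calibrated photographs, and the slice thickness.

A hasty total of the pale areas would count swelling as dead tissue, so I need the ordinary edema correction. Before starting, I should also consider whether the operation could have injured a second territory.

That happens in filament experiments on this strain. About half of the mice have no basilar connection to the posterior cerebral artery. Closing the common carotid, or covering the posterior artery's origin with a long coating, can then add hippocampal and thalamic infarcts and make a lesion roughly twice as big. For such surgery I would want the carotid open, the pterygopalatine artery temporarily tied, and a coating of about 1.5 mm.

These mice, however, were clipped directly through the skull. Nobody operated on the neck, and nothing passed the posterior artery's origin. Its supply was undisturbed whichever anatomy a mouse had. I can read these as ordinary middle cerebral artery lesions and use the standard analysis.

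1. I will check each Doppler trace for a drop at clipping and recovery at release, using the laboratory's existing criteria.
2. I will code the photographs so that the surgical records cannot influence my tracing.
3. On every slice, I will outline the opposite hemisphere and the surviving tissue on the clipped side.
4. I will sum each set of areas and multiply by slice thickness to get volumes.
5. For each mouse, I will calculate 100 × (opposite hemisphere volume − surviving volume) / opposite hemisphere volume.
6. I will report the individual percentages, their mean, their standard deviation, and the standard deviation divided by the mean.

Reports on posterior injury vary between laboratories even for filament surgery, so the slices themselves are the best check. I will look through the posterior ones as I trace, expecting mainly cortical damage, and then send the numbers.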